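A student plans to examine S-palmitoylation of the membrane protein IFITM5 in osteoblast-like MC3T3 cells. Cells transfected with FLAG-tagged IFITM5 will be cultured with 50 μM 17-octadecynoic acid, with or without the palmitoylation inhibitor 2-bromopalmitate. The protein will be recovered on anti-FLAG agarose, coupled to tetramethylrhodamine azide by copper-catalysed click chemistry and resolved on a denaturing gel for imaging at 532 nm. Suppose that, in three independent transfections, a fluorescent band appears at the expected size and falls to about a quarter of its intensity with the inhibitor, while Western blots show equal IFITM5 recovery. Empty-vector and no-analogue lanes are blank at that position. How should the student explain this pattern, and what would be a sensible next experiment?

The blank controls show that fluorescence requires both IFITM5 and the analogue, excluding direct dye sticking. Equal recovery means the inhibitor reduced labelling per protein by about 75%. Could the analogue sit on the tag or another non-cysteine site? That would require substantial, inhibitor-sensitive acylation of other residues, which is uncommon. FLAG is highly charged and lacks cysteine, whereas IFITM5 has membrane-adjacent cysteines typical of palmitoylation sites. The pattern is therefore best explained by S-palmitoylation of IFITM5, largely blocked by 2-bromopalmitate. Next, the student should map the sites by changing the cysteines to alanine, singly and together, including a neutral hydroxylamine treatment, which should strip the thioester-linked label from wild-type protein.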